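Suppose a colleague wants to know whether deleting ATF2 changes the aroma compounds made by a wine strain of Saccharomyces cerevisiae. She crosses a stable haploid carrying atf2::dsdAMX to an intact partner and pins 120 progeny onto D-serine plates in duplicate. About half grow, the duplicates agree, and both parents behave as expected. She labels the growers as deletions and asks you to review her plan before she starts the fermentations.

Have her check a sample of the genotypes by PCR first. She should test for both the deletion and the intact allele in 20 growers and 20 non-growers of varied genotypes, plus both parents.

In laboratory yeast progeny, dsdAMX plate calls can be wrong about one time in ten or more, which is worse than antibiotic markers. That figure comes from one locus in one cross, so her own sample should decide the matter for this wine strain. Random, symmetric errors of 10% would shrink the estimated aroma effect by about a fifth.

Her controls cannot exclude this. Mistakes in opposite directions can leave the ratio at 1:1, duplicate pins repeat systematic errors, and two parents do not represent every progeny genotype.

If any mismatch is confirmed, she should type all 120 progeny and review the medium. If all 40 agree, the error rate is below about 3/40, or 7.5%, at 95% confidence. She can then start fermenting if that is tolerable, and otherwise should test more progeny.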